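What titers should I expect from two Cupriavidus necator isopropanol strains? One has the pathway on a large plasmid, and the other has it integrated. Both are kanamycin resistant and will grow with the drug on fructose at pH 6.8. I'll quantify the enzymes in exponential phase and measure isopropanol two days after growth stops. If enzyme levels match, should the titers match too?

Best answer: You're using a reading from one stage to predict a total that builds up over several. Such a prediction assumes that the strains stay comparable after you stop looking, but equal starting levels say little about whether each is heading up or down.

Your unobserved stretch includes two full days of possible production. In gas-fed clostridia, a plasmid pathway's share of protein can shrink by stationary phase despite antibiotic, while an integrated pathway's share grows. The cause is unknown, and the connection to titer is only a correlation. If Cupriavidus behaves similarly, your sample will flatter the plasmid strain, and you could wrongly rule out expression as the reason for a titer gap. I wouldn't predict a size.

Because an early tie can break late, move your harvest to the start of stationary phase, located for each strain from a pilot growth curve. Take triplicates before density drops, and quantify enzymes per microgram of soluble protein. If you can afford it, sample early exponential phase too, and divide late abundance by early. A value well under one would confirm fading in your organism.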